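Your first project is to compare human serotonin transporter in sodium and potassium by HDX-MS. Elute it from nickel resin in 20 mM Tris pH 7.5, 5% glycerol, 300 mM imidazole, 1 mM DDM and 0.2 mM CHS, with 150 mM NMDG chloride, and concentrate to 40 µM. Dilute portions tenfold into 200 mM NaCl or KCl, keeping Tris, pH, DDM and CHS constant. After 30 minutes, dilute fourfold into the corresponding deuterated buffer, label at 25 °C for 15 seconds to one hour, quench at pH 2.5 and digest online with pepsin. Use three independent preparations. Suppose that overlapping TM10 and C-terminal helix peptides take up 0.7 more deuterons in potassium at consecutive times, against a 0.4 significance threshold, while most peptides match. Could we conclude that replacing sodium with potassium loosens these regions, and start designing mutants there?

Overlapping peptides, consecutive times and three preparations make noise an unlikely explanation. A general difference in intrinsic exchange or back exchange should affect most peptides, yet most match. Chloride and ionic strength are equal between arms. DDM and CHS can accumulate during concentration and influence conformation, but both portions come from the same stock, and widespread destabilization is not evident. Glycerol falls to about 0.1%, too little to matter much.

The elution buffer also contributes amines. NMDG falls to 3.75 mM and, like Tris, is a customary, largely inert sodium substitute. Imidazole is harder to dismiss. Concentrating the protein does not remove it, so it remains at 30 mM during incubation and 7.5 mM during labeling, against 1 µM transporter. With a typical pKa near 7, roughly a quarter is protonated at pH 7.5. That places millimolar amounts of a small aromatic cation beside a site built to bind an aromatic amine, where even weak affinity could give substantial occupancy.

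Equal carryover does not guarantee cancellation, because binding at the central site is coupled to the ions and to conformation. If imidazole binds and protects preferentially in sodium, potassium would appear to loosen the protein. Such an effect could be local, reproducible and transmitted to regions outside the pocket, so neither the statistics nor the unchanged peptides exclude it. Imidazole binding is an inferred risk, and the ion effect may well be real, but testing it costs far less than a mutant series.

The difference is convincing in these buffers, while its attribution to the ions alone remains uncertain. Mutant design should wait for a repeat of the informative time points using protein exchanged by size exclusion into the same buffer without imidazole. If the difference persists, these regions can confidently be called more dynamic in potassium than in sodium and targeted.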